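In cadmium competition assays with the sulfonated porphyrin TPPS, protein samples can shift the reagent's absorption maximum, so detergent-free reagent may miss a real binder. The assay relies on cadmium removal converting Cd–TPPS, at 432 nm, to free dye, at 414 nm, and even a modest shift could blur that distinction. Evidence for the shift is thin, and its size isn't established.

The likely explanation is that proteins bind TPPS and move its absorbance to longer wavelengths. Alternatively, they may stabilise the Cd–TPPS complex. Either way, a displacement assay can mislead whenever the sample affects the indicator other than by competition.

For protein samples, a workable reagent is 0.1% SDS, 2 µM TPPS, 6 µM cadmium sulfate and 50 mM HEPES–NaOH at pH 8.0. This much SDS can suppress the shift better than lower concentrations, although it may unfold your protein and destroy its metal site.

For purified protein, use these as final concentrations and scan a 0.05 mg/mL sample from 400 to 450 nm, looking for a gain at 414 nm against water and 0.1 mg/mL lysozyme controls. For extracts, run detergent-free gel filtration at 1 mL/min, add the reagent after the column, and monitor 225 and 414 nm. Collect 1 min fractions in a separate run without reagent.

The reagent gives signals with Pacific oyster viscera extract and that oyster's protein disulfide isomerase, a confirmed cadmium binder. A different protein or a higher load may change both the interference and the tolerance of SDS. With other proteins, start with 0.1% SDS, and check for interference before trusting a negative.

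Scan 2 µM cadmium-free TPPS with and without your highest protein load, each with and without SDS. See whether protein changes the position or height of the 414 nm peak, and whether SDS restores it. With SDS present, also verify that the Cd–TPPS blank stays at 432 nm and a known binder reads positive.

Detergent-free reagent is right for protein-free chelators such as EDTA. It also suits samples that neither change the free dye's spectrum nor weaken the partial 414 nm signal from a small amount of a known binder. If your protein alters the peak and SDS restores it, keep the SDS and confirm important results without dye or detergent. If SDS fails to restore the peak, or either control fails, switch to isothermal titration calorimetry or ultrafiltration with ICP-MS.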